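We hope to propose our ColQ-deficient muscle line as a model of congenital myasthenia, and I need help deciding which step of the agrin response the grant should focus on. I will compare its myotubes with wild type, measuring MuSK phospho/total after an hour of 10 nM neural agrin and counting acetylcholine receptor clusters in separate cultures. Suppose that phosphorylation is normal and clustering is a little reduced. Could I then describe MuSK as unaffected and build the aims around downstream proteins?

Whole-cell phospho/total pools the MuSK that agrin can reach with the MuSK that it cannot, so a normal value doesn't clear the receptor step. Cultured ColQ-deficient myotubes do differ from wild type at that step. They contain the usual quantity of MuSK but present about 40% less at the membrane, and behind their normal ratio lies substantially higher phosphorylation calculated per surface receptor. Aims that assume MuSK is unaffected would start from a false premise.

Gather the preliminary data in this order.

1. Differentiate additional dishes of each genotype together with your phosphorylation and clustering cultures. These must not see agrin, as activation can remove receptor from the surface.
2. Apply a membrane-impermeable biotinylation reagent to the intact myotubes. Prepare lysates, keep a portion as input, and isolate the biotinylated proteins with streptavidin.
3. Immunoblot the isolate for MuSK and its coreceptor LRP4, with transferrin receptor as the surface loading control. Quantify total MuSK from the input.
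4. State each result, including phospho/total from the stimulated dishes, as a proportion of wild type.
5. If total MuSK is unchanged, divide the phospho/total proportion by the surface MuSK proportion. This is your index of phosphorylation per surface receptor.
6. Present overall phosphorylation, surface MuSK and the index beside the cluster counts.

Give the overall value as much space as the index. Agrin-induced clustering is slightly reduced in these myotubes, which is nearer to the uncorrected ratio, so a reviewer should not come away thinking that the model has excess downstream signaling.

When you discuss mechanism, say that the probable explanation is a smaller surface pool offset by stronger activation of each receptor. Mention as an alternative that phosphorylation may depend on something else that distinguishes the lines, for example the approximately doubled surface LRP4 in the deficient cells.

Do the surface labeling before you draft the aims, and keep MuSK availability among the features that the grant will examine.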